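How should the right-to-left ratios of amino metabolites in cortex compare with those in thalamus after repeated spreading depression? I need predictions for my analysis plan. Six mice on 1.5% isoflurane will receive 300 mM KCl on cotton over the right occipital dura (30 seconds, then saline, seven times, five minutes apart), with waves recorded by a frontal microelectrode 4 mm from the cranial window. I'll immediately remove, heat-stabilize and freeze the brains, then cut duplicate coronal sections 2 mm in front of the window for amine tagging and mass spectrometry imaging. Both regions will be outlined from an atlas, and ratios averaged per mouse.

Spreading depression travels through the stimulated cortex but does not normally cross to the other hemisphere or invade the thalamus in ordinary anesthetized mice. A wave recorded 4 mm forward has passed the sampling plane at 2 mm, which should also contain thalamus given a typical occipital window. Only the right cortex among the four outlined areas should therefore have repeatedly depolarized.

Drilling, cotton contact, concentrated KCl and saline could irritate, dehydrate or cool the tissue on one side. To explain the result, those effects would have to rival repeated mass depolarization 2 mm away. The dura is retained, exposure totals only 3.5 minutes, and each application is rinsed off. Diffusion over half an hour reaches roughly a millimeter or so, with steep dilution and cellular potassium uptake, so direct effects should remain mostly near the window.

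Isoflurane alters metabolism and reduces susceptibility to spreading depression. However, it reaches both hemispheres, 300 mM KCl is a strong stimulus, and the electrode will reveal any failed inductions.

Brain removal allows postmortem changes, including rising GABA and alanine, until heating stops the enzymes. Prompt stabilization limits these. Heating, freezing and spraying can also blur small molecules locally, but hardly across hemispheres, while tagging efficiency and ion suppression largely cancel between matching regions of one section.

The plan should predict cortical ratios that depart from one for responsive metabolites, and thalamic ratios that remain near one, allowing for small changes through corticothalamic connections. Alanine is likely to rise with increased glycolysis, whereas other pools may fall or remain unchanged. Glutamate release need not raise its signal, because imaging measures the total tissue pool. The appropriate comparison is a two-sided, within-mouse contrast of cortical and thalamic log ratios for each metabolite, with the larger asymmetry expected in cortex.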